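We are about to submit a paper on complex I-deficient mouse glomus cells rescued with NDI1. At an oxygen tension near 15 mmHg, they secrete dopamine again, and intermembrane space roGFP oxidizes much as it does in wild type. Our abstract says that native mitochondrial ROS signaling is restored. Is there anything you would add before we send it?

Add matrix roGFP recordings before making that claim. NDI1 faces inward, where it can reverse the normal hypoxic decline in ROS, and peroxide spreading outward could imitate your native signal.

Record both normal and deficient cells with and without NDI1, avoiding coexpressed GFP. Subtract baseline from hypoxic F400/F484, using background-corrected intensities, and confirm recovery. Expect negative values without NDI1 and positive values with it, even where complex I remains. This pattern has little replication, so let your recordings decide. If it holds, write that responsiveness returns with altered ROS compartmentalization.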